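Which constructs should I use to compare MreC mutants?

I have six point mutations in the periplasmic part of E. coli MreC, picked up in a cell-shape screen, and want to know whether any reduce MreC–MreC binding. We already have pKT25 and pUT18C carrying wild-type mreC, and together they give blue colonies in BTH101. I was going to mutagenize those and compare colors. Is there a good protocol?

Make your main constructs from **MreC residues 33–367, with no signal peptide**. This removes the cytoplasmic tail and nearly all of the transmembrane helix (14–35), leaving the domain in the cytoplasm on purpose.

Your present plasmids preserve native topology, which is useful for detecting binding. However, they can stay blue for every mutant, including defective ones. Native partners might bridge the fusions, or the membrane might concentrate them until the readout saturates. The cause is unsettled.

1. Clone 33–367 into both vectors so that the tags are N-terminal. Keep the membrane-proximal helical region, which may contribute to the interface.
2. Introduce each mutation into both plasmids.
3. Test the wild-type pair against empty vectors. Start with overnight spots at 30°C on plates containing 40 µg/mL X-gal and 100 µM IPTG. You need a strong signal. If you get none, go to step 7.
4. Spot all six mutant pairs on the same plate as wild type.
5. Make the full-length mutants as well, for comparison and for testing membrane partners. If a mutant is blue at full length but pale as a domain, keep it as a hit.
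6. Immunoblot the negatives to establish that the fusions are present.
7. Crosslink representative hits and non-hits as full-length MreC. In a cysteine-free background, place a single interface cysteine within about 8 Å of its equivalent in the partner, and use a farther site as a negative control. Verify that the original phenotypes persist. Incubate cells on ice with 200 µM bismaleimidoethane for 15 minutes, quench, and compare dimer bands with wild type. Less dimer can indicate dissociation or a conformational change.

Do include that last check, as the support for this screen is qualitative and narrow. Assess function independently too, since both activating and inactivating mutations can weaken binding. For other proteins, avoid this design if the helix drives association or folding depends on periplasmic disulfides or cofactors.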